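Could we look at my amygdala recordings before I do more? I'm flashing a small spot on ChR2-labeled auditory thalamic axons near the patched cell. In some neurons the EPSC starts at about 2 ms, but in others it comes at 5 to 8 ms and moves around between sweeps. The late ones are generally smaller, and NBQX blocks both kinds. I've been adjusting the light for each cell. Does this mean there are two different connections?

Not necessarily. The 2 ms responses are very likely direct thalamic input. The late ones could be polysynaptic, but my first suspicion is that you're driving direct inputs close to threshold, where ChR2 brings axons to spike slowly and at variable times. With the spot on terminals, that slow depolarization may also reduce calcium entry and release, so even one fiber can give small, late, jittery EPSCs. This may not happen at every synapse, so test it in yours. Adjusting the light for each cell could have left some near threshold. NBQX doesn't help here, because it blocks both routes.

The quickest check is a power series in a cell with a late response. Keep the spot fixed, use 1 to 2 ms pulses every 15 to 20 seconds, and collect 10 to 20 sweeps at each of about five powers, measured under the objective. Plot failures, success amplitude and latency separately. Then move or enlarge the spot, since you may be catching only the edge of an axon. If successes grow, the onset moves smoothly toward 2 to 3 ms and its standard deviation falls below roughly 0.3 ms, weak activation is the likely explanation. If it stays late and scattered, suspect a relay through local excitatory neurons. A separate early component appearing ahead of the late one suggests the cell receives both.

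For firmer evidence, apply 1 µM TTX, confirm that the response disappears, and add 100 µM 4-AP, increasing to 1 mM if needed. Recovery supports a direct connection. You may need 5 to 10 ms pulses, and rescued currents are often slower, so don't classify them by latency. Failure to recover is less conclusive with weak inputs, so use your 2 ms cells as positive controls. If it remains ambiguous, try 4 mM calcium and 4 mM magnesium in drug-free ACSF, which tends to suppress polysynaptic responses.

Before recording more, plot your existing latencies against light power, local fluorescence and animal. Late responses concentrated in dim slices would point to weak expression. From now on, include one standard light setting for every cell, but measure single-fiber amplitudes at the lowest power where each site's success amplitude and failure rate have leveled off. Keep the temperature and expression time consistent.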